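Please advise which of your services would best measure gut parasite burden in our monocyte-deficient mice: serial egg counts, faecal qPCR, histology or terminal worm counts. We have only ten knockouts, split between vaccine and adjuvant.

Terminal worm counts are your best measure, though as an AI assistant I don't offer laboratory services, so you'd need to do them in house or with a parasitology collaborator. They measure burden directly, which matters with only five knockouts per arm.

Add serial egg counts, two or three times weekly once the infection is patent, since they cost no extra mice. They can't stand alone, because vaccines can suppress egg laying without removing worms. Faecal qPCR shares that problem and is best for very light infections or protozoa. Histology shows trapped larvae and inflammation well, but samples too little gut to estimate burden.

Harvest everyone at one time, before controls expel their worms. That is typically day 14 to 21 for Heligmosomoides, day five for Nippostrongylus, or about day 14 for high-dose Trichuris in resistant mice, which is too early for eggs. Count the whole relevant gut segment blind, then fix the tissue and keep serum for vaccine titres.

With Heligmosomoides, however, unvaccinated knockouts can bleed fatally as larvae leave the gut wall around days seven to nine. The risk is uncertain, so challenge two first with agreed humane endpoints, watching weight, pallor and faecal blood. If they bleed, harvest that arm and matched controls on day five or six, which measures only establishment.

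Five per arm will reveal only a large effect, so plot individual counts beside survival and treat a nonsignificant result as inconclusive. Include vaccine and adjuvant groups of wild-type mice, ideally eight to ten littermates each. Without them, you couldn't tell a need for monocytes from a failed vaccine batch. Test the genotype by vaccine interaction if all four groups reach the final count largely intact. Otherwise, compare the two vaccinated groups.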